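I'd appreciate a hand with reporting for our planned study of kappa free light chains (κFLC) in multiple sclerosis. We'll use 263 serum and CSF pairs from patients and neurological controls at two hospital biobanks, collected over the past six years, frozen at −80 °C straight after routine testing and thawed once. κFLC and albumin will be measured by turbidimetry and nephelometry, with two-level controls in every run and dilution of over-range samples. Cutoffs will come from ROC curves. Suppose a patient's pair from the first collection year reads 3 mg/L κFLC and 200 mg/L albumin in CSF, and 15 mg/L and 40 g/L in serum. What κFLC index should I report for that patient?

Let's put the units on the board first. Serum albumin of 40 g/L is 40,000 mg/L, so the albumin quotient is 200/40,000, or 0.005. The κFLC quotient is 3/15, or 0.2, and we divide that by the albumin quotient.

Now suppose our result proved wrong although every run control passed. Working backwards, we reach something those controls never experienced, which is about six years in the freezer. Could κFLC have decayed? To halve the index, we would need CSF to lose half its signal while serum and albumin stayed unchanged. Light chains and albumin are robust at −80 °C, and prompt freezing with a single thaw makes such selective loss unlikely. Equal proportional losses in both fluids would cancel, as would evaporation from either tube, since it concentrates κFLC and albumin together. Even a 20% loss confined to CSF κFLC would only mean that the original index was 50.

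Run controls also cannot see antigen excess in an individual sample, which would give a falsely low reading. That mainly threatens very high concentrations, particularly monoclonal light chains. Here we have ordinary serum κFLC, a plausible CSF value and no sign of a discrepancy.

So we report a κFLC index of 40, without units or a storage correction, and state the assay platform. It is well above commonly used cutoffs of roughly 6 and supports intrathecal κFLC synthesis. We will classify it formally against our ROC cutoff, remembering that intrathecal synthesis is not specific to multiple sclerosis.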